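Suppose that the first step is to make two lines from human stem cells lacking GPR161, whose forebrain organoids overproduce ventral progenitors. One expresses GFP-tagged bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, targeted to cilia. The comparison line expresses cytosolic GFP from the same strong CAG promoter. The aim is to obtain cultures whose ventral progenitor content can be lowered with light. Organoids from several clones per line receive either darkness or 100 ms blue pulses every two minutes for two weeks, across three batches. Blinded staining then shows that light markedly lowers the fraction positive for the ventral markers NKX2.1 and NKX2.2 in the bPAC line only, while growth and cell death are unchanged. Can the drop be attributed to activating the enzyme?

Staining gives the fraction of cells carrying NKX2.1 and NKX2.2, and a fraction can fall because positive cells die or because other cells multiply around them. A marked drop by either route should tend to disturb death or growth, and neither changes. Blinding, two markers, several clones and three batches also make a scoring bias or an unusual clone a poor explanation. The cultures therefore appear to contain proportionally fewer ventral progenitors.

Blue light can itself alter cells, by warming them or generating reactive products from the medium. A 100 ms pulse every two minutes amounts to 72 seconds of illumination a day, which leaves little scope for sustained heating. More decisively, the GFP line receives the same pulses and does not respond, so neither illumination alone nor excitation of GFP accounts for the result.

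The comparison line is imperfect in that its GFP is cytosolic, whereas a strongly expressed ciliary protein could disturb ciliary structure and Hedgehog signalling. However, the bPAC organoids kept in darkness carry the same protein in the same place, along with any residual dark activity. These could shift the baseline, but would not by themselves create a difference between light and dark within that line.

The remaining step is from an effect requiring both light and bPAC to one caused by its activation. Its flavin could conceivably produce some oxidative damage, but brief pulses and unchanged viability make that remote. Raised cAMP activates protein kinase A, which suppresses the Hedgehog signalling that drives ventral identity, so the direction fits the loss of GPR161. Some cAMP may arise or spread outside cilia, but that would matter only for a claim about where it acts, which the stated aim does not require.

The drop can be attributed to activating the enzyme with good confidence. The existing comparisons support that reading, and the work can proceed as planned with these cultures as a means of lowering ventral progenitor content using light.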